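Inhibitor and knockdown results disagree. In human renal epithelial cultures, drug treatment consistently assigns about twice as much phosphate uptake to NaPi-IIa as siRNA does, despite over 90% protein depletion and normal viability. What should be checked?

Check the inhibitor's selectivity at your working concentration first. The likeliest explanation is that it also blocks other sodium-dependent phosphate transporters, particularly as cultured renal cells often express little NaPi-IIa and plenty of PiT-1 and PiT-2.

If your drug is LC-1, it also blocks NaPi-IIb and NaPi-IIc, despite being described as a NaPi-IIa inhibitor. That could explain a twofold gap if your cultures express them. Measure NaPi-IIa with a selective inhibitor such as BAY-767 and run LC-1 in parallel. With both at a plateau, the extra inhibition by LC-1 estimates NaPi-IIb/c.

For any drug, the quickest test is a full dose response in non-targeting and knockdown cells side by side, with sodium-free blanks and matched solvent. Use about 0.1 mM phosphate and a time within the linear range, usually 5 minutes. Compare absolute uptake per mg protein, because percentages hide shifts in the baseline.

- If the drug still removes substantial uptake after knockdown, mainly at higher concentrations, it is probably hitting something else. Use the lowest concentration that saturates the high-affinity component and confirm with a chemically unrelated inhibitor. Sodium-dependent glucose or alanine uptake will reveal a general effect on the sodium gradient.
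- If the drug does little after knockdown but the resistant uptake has risen, the cells have compensated during the days of silencing, so siRNA underestimates the contribution. Measure NaPi-IIc, PiT-1 and PiT-2 by qPCR, ideally with surface protein too, and assay at the earliest time that gives good depletion.
- If the remaining uptake is inhibited with the original potency, suspect surviving surface NaPi-IIa or similarly potent block of NaPi-IIb/c. A 90% loss from total lysate can overstate the loss from the apical membrane. Check by surface biotinylation with a dilution series, then extend the knockdown or try a second siRNA if NaPi-IIa remains.

Make sure that the blot and uptake come from cells grown in the same format, since confluent inserts often transfect less well than cells on plastic. Also compare untreated with non-targeting cells, as transfection itself can lower NaPi-IIa expression and shrink its apparent share.

If it remains unresolved, test the drug in CRISPR knockout cells, where any inhibition must be off-target. Until then, report the two estimates separately as inhibitor-sensitive and knockdown-sensitive uptake.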